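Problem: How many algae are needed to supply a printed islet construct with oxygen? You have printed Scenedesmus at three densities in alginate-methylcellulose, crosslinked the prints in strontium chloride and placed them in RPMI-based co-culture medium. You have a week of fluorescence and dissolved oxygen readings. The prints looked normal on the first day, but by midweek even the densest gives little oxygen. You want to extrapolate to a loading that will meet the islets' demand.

**Likely cause:** The algae may be dying because they went directly from strontium into RPMI-based medium. This damage takes days to show. Extrapolating from such prints would understate what healthy algae supply and inflate the loading you need.

**Remedy:** Repeat the density series with five minutes in algal medium straight after crosslinking.

1. Make TRIS-phosphate medium (TP), swapping its ammonium chloride for 0.75 g/L sodium nitrate.
2. Blend RPMI and TP 3:1. Bring serum, supplements and algal trace elements to full strength, and use 100 µg/mL ampicillin with no penicillin/streptomycin.
3. Print the algal ink near the islet ink, barely touching it.
4. Crosslink in 70 mM SrCl₂ for ten minutes and aspirate.
5. **Immerse each whole print in TP immediately and leave it for five minutes.** Use a timer, because half a minute saves little activity.
6. Exchange the TP for the blend. Culture at 37 °C with 5% CO₂ in red light (590–660 nm, about 100 µmol photons/m²/s).

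**Confirm the fix:** Include unsoaked prints and algal prints maintained in TP. On days one, four and seven, inspect the color and determine Y(II) = (Fm′ − F)/Fm′ from steady fluorescence under illumination (F) and the saturating-pulse maximum (Fm′). Soaked prints should turn greener and approach the TP controls within four to seven days. If their yield starts low, measure dissolved oxygen before discarding them. Stain soaked and unsoaked islets for viability too, since an acceptable insulin stimulation index can hide extensive death.

**Then choose the loading:** Use oxygen readings from recovered prints, and check that supply is also adequate during the first days.

**Limits:** This remedy is known for one strain in blended medium. Repeat the checks if you change the alga or crosslinker, or use unblended RPMI.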